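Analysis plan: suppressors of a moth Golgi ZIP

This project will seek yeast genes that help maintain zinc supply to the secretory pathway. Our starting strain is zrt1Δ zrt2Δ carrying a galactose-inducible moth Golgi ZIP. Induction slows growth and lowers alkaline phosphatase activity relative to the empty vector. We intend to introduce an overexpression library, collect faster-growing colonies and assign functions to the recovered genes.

Library selection will wait until we know what limits growth. The ZIP should both drain the lumen and supply the cytosol, and cytosolic excess appears able to slow even uptake-deficient cells. Low phosphatase activity therefore does not show that depletion causes the defect, and our selection might recover zinc detoxification genes instead.

The deciding experiment will compare ZIP and vector dilution spots on galactose with and without the membrane-permeable chelator TPEN. We will begin at 20 µM and reduce this if the vector grows badly. Rescue is defined as improvement of the ZIP strain over its own untreated growth, because inhibiting the control also narrows the gap.

Plates containing 3 mM ZnCl₂ will be secondary, as worsening alone could reflect two independent stresses.

If TPEN rescues, we will treat hits as candidate suppressors of cytosolic zinc excess. If zinc rescues, we will retain the secretory supply interpretation. If neither changes growth, the mechanism remains unresolved. Evidence for this behavior comes from one transporter, so we will check that zinc add-back reverses any TPEN rescue.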